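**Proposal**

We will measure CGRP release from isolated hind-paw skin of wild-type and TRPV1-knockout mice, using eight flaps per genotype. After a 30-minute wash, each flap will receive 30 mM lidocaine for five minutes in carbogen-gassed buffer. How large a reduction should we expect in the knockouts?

**Review**

You remove one pathway but measure a total, and totals understate a loss whenever something else can supply them. A nuclear lamin that assembles poorly, for instance, can still sit in its normal place because a lipid anchor holds it there.

Your stimulus may provide such a prop, so I suspect you will see little reduction and underrate TRPV1. In mouse sciatic nerve, knockouts lose over 90% of release at 10 mM. At 30 mM that difference disappears, because wild-type release drops while channel-independent release arises, partly from internal calcium stores.

Skin may have different thresholds. Please pilot 10 mM alongside 30 mM in wild-type and TRPA1/TRPV1 double-knockout flaps, with one exposure each. Adopt a concentration at which wild-type skin responds clearly and double-knockout skin does not.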